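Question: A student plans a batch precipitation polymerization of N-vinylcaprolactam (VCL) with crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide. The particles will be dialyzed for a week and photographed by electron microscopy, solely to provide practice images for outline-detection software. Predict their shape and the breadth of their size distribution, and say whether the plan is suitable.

Model answer: Dried salts and leftover monomer might clutter the images, but the long dialysis removes them. More interesting is the mismatch in reactivity, since a rapidly consumed monomer can form particles without its slower partner. Here VCL may well be left out, probably because pyrazoles adjoining the backbone make the growing chains too hydrophobic. The product would then be nearly pure comonomer, with no thermal collapse.

However, the question concerns only outlines. These batch products are uniform spheres even when they contain no VCL, and practice images require neither a particular composition nor a response to heat. Exclusion therefore leaves the prediction unchanged.

The student should expect spheres with a narrow size distribution, and can polymerize, dialyze and image them as planned.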